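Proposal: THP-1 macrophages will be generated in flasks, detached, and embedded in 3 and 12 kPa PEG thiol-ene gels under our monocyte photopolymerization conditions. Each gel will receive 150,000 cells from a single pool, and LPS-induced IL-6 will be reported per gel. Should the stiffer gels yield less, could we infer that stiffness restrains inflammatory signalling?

Review: The design borrows its assurance of safety from cells at another stage of differentiation. Such assurances may lapse when cells change, and equal numbers loaded then needn't mean equal numbers alive. Flask-differentiated THP-1 macrophages can die after curing that monocytes tolerate, with radicals the suspected cause. If losses were greater in the stiffer formulation, death would pass for reduced signalling.

I recommend encapsulating suspension monocytes, differentiating them in the gels with 200 nM PMA for 72 hours, and washing at least twice before stimulation. Other groups' findings are mixed, and success in soft gels may not extend to 12 kPa. At each stiffness, therefore, check survival on days 1, 3 and 7, and compare CD11b and CD68 with plastic-grown macrophages. Draw the inference only if differentiation is comparable and the IL-6 difference persists per viable cell.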